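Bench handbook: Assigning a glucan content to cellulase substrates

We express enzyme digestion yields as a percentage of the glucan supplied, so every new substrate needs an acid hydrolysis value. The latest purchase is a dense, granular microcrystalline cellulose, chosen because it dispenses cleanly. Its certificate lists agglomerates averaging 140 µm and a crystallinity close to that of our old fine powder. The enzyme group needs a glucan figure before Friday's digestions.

The 140 µm agglomerates are the detail to act on. Some grades of this kind remain partly undissolved after the customary hour in strong acid, probably because acid enters them slowly. Matching crystallinity offers little reassurance. If glucan is underestimated, every enzyme yield based on it will be too high.

1. Ball-mill an analytical portion and dry it. Milling opens the agglomerates, and drying keeps water out of the weight.
2. Accurately weigh about 5 mg per tube, in triplicate for each of two swelling times. Include the old powder as an easily hydrolysed control.
3. Work in 50 µL of 72% (w/w) sulfuric acid until no dry spots remain, since unwetted powder cannot swell.
4. **Leave the main set for four hours at room temperature**, mixing occasionally, and the other set for one hour. The extra time lets acid reach resistant cellulose, with little expected loss of xylose or mannose. Do not assume the same at 30 °C.
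5. Carefully add 1.45 mL of water and autoclave at 121 °C for one hour. Include sugar standards to correct for losses during heating.
6. Centrifuge and inspect for a pellet before analysing the liquid, because the detector cannot see solids.
7. Calculate polymer percentage as 100 × concentration × hydrolysate volume × dilution factor × anhydro factor ÷ (dry mass × fractional standard recovery). Use 0.90 for hexoses and 0.88 for pentoses. Look for a sum near 100 without rescaling, which would conceal missing glucan.
8. Compare the sets. Higher glucose with unchanged minor sugars shows that an hour was too short, while lower xylose indicates degradation. This check matters because four hours is a thinly tested starting point.
9. Give the enzyme group any shortfall along with the glucan value. Several percent may remain missing, so check lignin and extractives before calling it cellulose.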